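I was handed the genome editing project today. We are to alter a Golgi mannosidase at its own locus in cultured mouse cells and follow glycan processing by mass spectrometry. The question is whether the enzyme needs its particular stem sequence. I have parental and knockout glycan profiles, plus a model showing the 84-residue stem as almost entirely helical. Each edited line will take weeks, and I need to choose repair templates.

Most people would start with one template encoding 84 flexible residues, and I nearly did. But what would a knockout-like profile tell me? The helix spans about 84 × 1.5 = 126 Å, and that linker could stretch to 84 × 3.5 = 294 Å. I might blame the missing sequence when I had simply made the tether too long. A minimal linker risks the opposite error.

I will order templates for 4, 44 and 84 glycine-serine residues together. The 44 is my favorite, because roughly half the count can retain activity that the full count loses. That rule has little evidence behind it, and rescue could be weaker at endogenous expression, so I need the whole series.

For each line I will compare glycans, localization and lysate activity per unit of enzyme with the parental cells. My answer will come from the best line. If it matches the parent, the sequence is unnecessary for activity here. If none does, I will try lengths around the best before calling the sequence essential.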